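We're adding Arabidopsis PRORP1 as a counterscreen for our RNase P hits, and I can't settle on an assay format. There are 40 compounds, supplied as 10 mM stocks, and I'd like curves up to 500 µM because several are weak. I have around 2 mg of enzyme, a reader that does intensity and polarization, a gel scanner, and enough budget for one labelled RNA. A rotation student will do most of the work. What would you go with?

Go with fluorescence polarization, using a 5′ fluorescein pre-tRNA with a leader of about five nucleotides. Cleavage lowers polarization, plates suit a student, and the same RNA works on gels.

Start with 20 µL in black 384-well plates, with 30 nM substrate, pH 7.5 buffer, 150 mM NaCl, 5 mM MgCl2 and 0.01% Tween 20. Titrate enzyme for rates that stay linear for 15 minutes, then run duplicate ten-point curves. Your 2 mg is ample.

Reaching 500 µM means 5% DMSO, so test tolerance first with this exact substrate and buffer, and match it throughout, including no-enzyme controls. If DMSO slows cleavage, lower the top dose or try fresh solid in PEG 200, checking solubility and PRORP1's tolerance.

Read kinetically and check total intensity, because compounds can fluoresce or quench at these concentrations. Retest those, and any apparent inhibitors, on a 20% denaturing gel.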